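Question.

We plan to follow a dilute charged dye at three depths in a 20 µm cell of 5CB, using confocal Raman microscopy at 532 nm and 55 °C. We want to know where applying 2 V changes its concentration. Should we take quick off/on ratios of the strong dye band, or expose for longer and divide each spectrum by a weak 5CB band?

Model answer. A treatment can mislead when it alters signal production as well as the quantity studied. Gut organoids from microbe-colonised animals, for instance, can look poor at exporting a dye, possibly because they make it fluorescent faster.

In nematic 5CB, a field turns the aligned molecules, changing the refractive index and hence the focus. Raw ratios then differ with depth for optical reasons, and need normalising to the 625 cm⁻¹ band.

That requires an ordered phase, however, and 5CB becomes isotropic near 35 °C. At 55 °C, 2 V has a negligible effect on its index, so collection efficiency cancels at each depth. Take the quick spectra, subtract the baselines, and compare the raw dye ratios.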